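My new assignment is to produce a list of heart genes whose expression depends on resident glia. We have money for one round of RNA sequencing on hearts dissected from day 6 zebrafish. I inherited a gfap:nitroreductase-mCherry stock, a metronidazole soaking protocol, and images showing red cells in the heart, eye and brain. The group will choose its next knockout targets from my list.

My list could reflect brain injury if I soak these fish. I will instead inject metronidazole into the caudal vein during days 3 to 5, alongside vehicle controls. Roughly hundredfold dilution across the body sounds discouraging, but the heart receives the drug before that mixing finishes, and neural exposure may stay below a killing dose. Before paying for libraries, I will find the lowest dose that dims cardiac mCherry while retinal signal holds. Evidence for this selectivity is slim, and the retina cannot vouch for the brain, so I will image both.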